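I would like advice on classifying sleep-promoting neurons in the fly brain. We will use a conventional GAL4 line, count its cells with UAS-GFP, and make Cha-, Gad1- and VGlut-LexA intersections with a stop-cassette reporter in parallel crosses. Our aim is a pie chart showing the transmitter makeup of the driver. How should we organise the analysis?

First add the three intersection means and compare the sum with the UAS-GFP count. With a split-GAL4 in the female abdominal ganglion, that sum can be nearly twice the parent. Your brain driver may behave differently, but it needs checking, because a pie chart assumes that every slice lies inside the whole. Even matching totals cannot prove that.

For a proportion, stain the GAL4/UAS-GFP brains for GABA and divide double-labelled cells by all GFP cells. Replace the pie with four separate dot plots showing spread and the number of brains.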